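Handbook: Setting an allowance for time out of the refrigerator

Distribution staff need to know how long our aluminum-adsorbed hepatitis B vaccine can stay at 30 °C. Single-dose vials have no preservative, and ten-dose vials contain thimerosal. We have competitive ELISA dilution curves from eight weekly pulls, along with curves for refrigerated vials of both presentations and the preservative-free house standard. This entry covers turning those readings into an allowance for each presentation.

Thimerosal stays dissolved when adjuvant is pelleted, so it reaches the coated plate, where it can lower maximum signal and alter slope. Because low signal means more antigen, the house standard could yield too generous an allowance.

1. Pair each pull with unstressed 4 °C vials of identical composition, diluted alike in the same run, so that both carry the same interference.
2. Fit that reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. This establishes the presentation's own curve shape.
3. Hold those plateaus and slope for its warmed vials, and confirm the fit, because comparing midpoints requires a shared shape.
4. Calculate percent remaining as 100 × reference EC50/sample EC50. Simply dividing house-standard results by day zero may leave bias.
5. Base each allowance on when these percentages approach the specification limit, allowing for uncertainty.
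6. Check the references for aging, which would hide losses. Fresh matched references made from stable bulk are a sensible but untested safeguard, so compare them with the refrigerated vials.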